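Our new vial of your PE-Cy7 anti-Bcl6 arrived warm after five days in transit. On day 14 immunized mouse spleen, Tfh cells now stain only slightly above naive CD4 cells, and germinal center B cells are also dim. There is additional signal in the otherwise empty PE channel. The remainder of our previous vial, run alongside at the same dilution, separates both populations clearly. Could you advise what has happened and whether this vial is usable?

The PE-Cy7 tandem has most likely degraded in transit, and I wouldn't use this vial. Heat and light can damage the Cy7 acceptor, so less energy transfers from PE. That produces both the weak PE-Cy7 signal and the extra PE emission. Your previous vial working alongside it effectively rules out the samples, fixation and cytometer.

To confirm, stain compensation beads with each vial and acquire them at identical settings without compensation. A higher ratio of PE to PE-Cy7 signal from the new vial supports degradation. Tandem lots do differ somewhat in spillover, but that shouldn't cost you the separation of germinal center B cells. Recompensating won't restore the lost signal, and adding antibody is likely to raise background.

Please request a replacement with expedited cold shipping, including the order and lot numbers, transit details and your side-by-side plots. Those already make the case, so you needn't wait for the bead test.

Meanwhile, reserve the old vial for essential samples, keeping it dark at 2 to 8°C and never frozen. Save enough for one comparison with the replacement, which will need its own compensation control. If warm deliveries recur, the same clone in PE or Alexa Fluor 647 is more robust, and your PE channel is already free.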